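An antibody captures a tagged membrane protein, and a partner comes with it. Capture the partner instead, and the first protein may be missing, perhaps because the complex loosens or the tag is hidden. Demanding recovery both ways loses real subunits, so biochemists also ask whether the proteins travel together on a native gel.

When some true cases cannot pass a test, finding them takes a different kind of evidence.

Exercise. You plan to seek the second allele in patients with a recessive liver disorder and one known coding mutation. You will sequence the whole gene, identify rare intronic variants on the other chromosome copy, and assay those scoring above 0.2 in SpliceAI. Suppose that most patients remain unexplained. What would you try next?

Solution. Only variants satisfying one criterion would have reached the bench. That criterion corresponds to the two-way capture rule, and the subunits it loses correspond to branchpoint variants, which SpliceAI is known to undercall. The resemblance is in the selection, and does not explain the low scores. Concluding that these patients lack a second splicing allele would be premature.

Reducing the threshold is tempting, but branchpoint disruption can score zero. Use position as your independent evidence, much as the biochemist uses the gel. Compare the rejected variants with experimental and predicted branchpoint maps, retaining substitutions and deletions that touch a branchpoint or the two bases upstream. Check each deletion's full span, and favour introns with a single branchpoint. Then collect variants creating an acceptor dinucleotide between the branchpoint and natural acceptor, which overlap alone misses. Test both sets, whatever their SpliceAI scores, for exon skipping and intron retention.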